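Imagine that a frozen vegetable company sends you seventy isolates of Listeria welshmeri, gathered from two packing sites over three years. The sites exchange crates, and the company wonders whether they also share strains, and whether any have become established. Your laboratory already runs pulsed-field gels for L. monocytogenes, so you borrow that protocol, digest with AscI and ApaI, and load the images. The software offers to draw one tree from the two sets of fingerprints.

That tree could show no shared strains simply because the shared strain was left out. A combined analysis may accept only isolates with both fingerprints. In the related species L. innocua, whole clones, even dominant residents, can give good AscI patterns and nothing usable with ApaI. Methylation is a plausible but untested explanation. The evidence is limited and may not carry over to L. welshmeri, so check your own collection.

Begin with what matters most: keep every confirmed isolate that has a good AscI pattern. Cluster those patterns by Dice and UPGMA at 1.5% position tolerance, and group the indistinguishable ones.

Next, retry any ApaI failure from a fresh plug. Once is a sensible limit. Include a control you know ApaI cuts, because your XbaI size marker cannot test that enzyme. If the control fails, correct the run. If neither enzyme cuts your sample, suspect the plug. But if the control works and the plug cuts only with AscI, you have a result, and you call it "ApaI non-typeable".

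Now name each pulsotype from its AscI pattern and its ApaI pattern or non-typeable status. Never merge that status with "not tested", and make sure the software keeps those isolates. Where typeable and non-typeable isolates share an AscI pattern, flag them as possible relatives.

Does failing together make isolates identical? No, so sequence representatives across sites and dates. Matching multilocus sequence types lend support, though they can be coarser than AscI, and genomes give finer detail.

Then compare the sites, and judge persistence within each by a threshold chosen beforehand, say six months. Mark one-enzyme conclusions, and remember that crates could keep reintroducing a strain.

Finally, count failures by AscI type and by run. Failures tracking a type suggest biology, and failures tracking a run suggest technique. Compare your resident list with one made from AscI alone, and account for every type that went missing.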